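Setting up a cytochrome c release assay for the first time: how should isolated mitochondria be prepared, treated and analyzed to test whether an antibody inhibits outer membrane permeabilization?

Use fresh mitochondria, preincubate them with antibody, trigger permeabilization with tBID, and blot supernatant and pellet for cytochrome c. Match the source to your target and the antibody's species reactivity. Mouse liver mitochondria carry BAK but little BAX, while testing BAX is cleanest with BAK-deficient mitochondria plus recombinant BAX.

For cultured cells, Dounce 50 to 100 million on ice in 210 mM mannitol, 70 mM sucrose, 10 mM HEPES pH 7.5 and 1 mM EGTA with protease inhibitors, stopping at about 70% breakage by trypan blue. Clear twice at 700 g, then pellet at 7,000 to 10,000 g, each for 10 minutes. Wash once, resuspend gently and use within two hours or so. Avoid detergents, which can activate BAX.

Set up 50 µL reactions at 0.5 to 1 mg/mL mitochondrial protein in 125 mM KCl, 20 mM HEPES pH 7.4, 2 mM phosphate, 2 mM MgCl2 and 0.5 mM EGTA. The salt frees cytochrome c from the membrane. First titrate tBID from 0.1 to 100 nM, with 20 to 50 nM BAX if needed, and choose a dose giving about 70% release, because excess trigger masks inhibition. Exchange the antibody into assay buffer, preincubate at roughly 0.01 to 2 µM for 30 minutes on ice, then trigger for 30 minutes at 30°C.

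Include buffer alone, trigger alone, antibody alone, isotype plus trigger, BCL-XL plus trigger as an inhibition control, and a separate 1% Triton sample for total release. If the antibody was raised against another species' protein, also preincubate a set, including these controls, for 30 minutes at 30°C before adding tBID. It may bind that target too slowly on ice and look inactive, since binding after the trigger cannot undo release.

Spin at 10,000 g for 10 minutes and load equal proportions of both fractions on a 15% gel. Transfer to 0.2 µm membrane and probe for cytochrome c and for VDAC to detect carryover. Calculate release as supernatant over supernatant plus pellet, across three preparations.

If untreated release exceeds about 15%, homogenize more gently or use cells permeabilized with 0.025% digitonin, which also suits scarce material. Confirm any inhibition with a Fab to exclude crosslinking.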